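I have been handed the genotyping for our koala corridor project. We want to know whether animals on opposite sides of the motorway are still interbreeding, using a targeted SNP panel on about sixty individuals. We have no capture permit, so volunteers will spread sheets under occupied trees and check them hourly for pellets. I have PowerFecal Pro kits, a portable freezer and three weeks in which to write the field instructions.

Most of the koala DNA I can use sits in the pellet's outer coating. My instinct is to freeze everything whole and shave it at the bench, but that could cost me around two thirds of the loci. Washing the coating off before freezing should bring me much nearer to tissue quality.

So the decisive work falls to the volunteers. I will give them wide tubes holding 800 µL of CD1. They will add one pellet, shake without breaking it, discard the pellet and freeze the liquid at −20°C. I must underline the shaking, because buffer alone does little. We will agree its force and duration by trying pellets from the same animals.

The washes will travel frozen and go directly into the kit within a month.

Total DNA will include bacteria and eucalyptus, so I will score uncalled loci over panel loci, looking at the worst samples, the pass rate and replicate agreement. I have no good evidence for dried overnight pellets, so those would need their own check.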